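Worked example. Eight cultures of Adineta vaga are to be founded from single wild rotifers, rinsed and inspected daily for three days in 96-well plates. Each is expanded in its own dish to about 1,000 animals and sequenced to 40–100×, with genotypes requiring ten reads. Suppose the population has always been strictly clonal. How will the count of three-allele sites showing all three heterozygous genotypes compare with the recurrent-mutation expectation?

I start with how a clone could acquire AB, AC and BC at one site. From an AB ancestor, one lineage must change B to C and another must change A to C, or some equivalent series of repeated changes must occur. Gene conversion alone only makes sites homozygous. Without exchange, the full trio therefore needs recurrent or back mutation.

If I ended up with a large false excess, what could my checks have missed? Rinsing and three days of inspection cannot see a rotifer carried between dishes later, or DNA mixed after harvest, and a ten-read minimum does not test purity. A BB culture contaminated with CC could then be called BC. But the contaminant would need to supply a substantial share of reads, roughly 10–20% or more. At 40–100×, trace carryover gives an occasional stray read, and one late migrant among 1,000 animals is negligible. It would take an early invasion or a gross mixing error, which is unlikely with single founders in separate dishes. Either would also show up as skewed allele fractions across that genome.

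Collapsed paralogues could also create false heterozygotes, given this rotifer's ancient tetraploidy. However, the ancient copies are mostly divergent enough to map separately, and recent duplicates tend to reveal themselves through excess depth or three alleles within one culture. I would expect only a small residue after ordinary filtering.

Finally, mutation hotspots make repeat hits more common than a uniform model predicts. That could lift the count modestly, but an expectation calibrated on the observed frequency of three-allele sites already absorbs part of this variation.

Under strict clonality, I expect the count to be close to the recurrent-mutation expectation, allowing for sampling noise and perhaps a modest excess. Sites with all three heterozygotes should be a very small fraction of three-allele sites, with no many-fold enrichment.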